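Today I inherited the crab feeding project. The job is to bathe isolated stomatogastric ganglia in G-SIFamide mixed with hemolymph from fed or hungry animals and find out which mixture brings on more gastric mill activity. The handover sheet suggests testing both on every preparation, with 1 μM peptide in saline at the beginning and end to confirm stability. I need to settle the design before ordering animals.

I first need to ask whether a ganglion can respond twice. After this peptide in hemolymph, gastric mill activation stays depressed for hours, so whichever mixture comes second will look feeble.

Would the saline checks warn me? They would not, because 1 μM in saline rarely evokes that rhythm even in fresh tissue. I would see pyloric acceleration at both ends and wrongly conclude that nothing had changed.

So I will order enough crabs for two groups and randomly give each ganglion a single feeding state. The saline test can stay at the start. After a 60–90 minute wash, I will record 15 minutes of hemolymph alone, then 15 with 1 μM peptide. Nothing applied afterward enters the comparison.

My scoring will center on inferior cardiac bursts reaching one second, with pyloric pauses and coordinated gastric firing, since lateral and dorsal gastric alternation is unreliable here. I will compare rhythmic fractions and long burst counts between groups, and my sample size will be the number of ganglia.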